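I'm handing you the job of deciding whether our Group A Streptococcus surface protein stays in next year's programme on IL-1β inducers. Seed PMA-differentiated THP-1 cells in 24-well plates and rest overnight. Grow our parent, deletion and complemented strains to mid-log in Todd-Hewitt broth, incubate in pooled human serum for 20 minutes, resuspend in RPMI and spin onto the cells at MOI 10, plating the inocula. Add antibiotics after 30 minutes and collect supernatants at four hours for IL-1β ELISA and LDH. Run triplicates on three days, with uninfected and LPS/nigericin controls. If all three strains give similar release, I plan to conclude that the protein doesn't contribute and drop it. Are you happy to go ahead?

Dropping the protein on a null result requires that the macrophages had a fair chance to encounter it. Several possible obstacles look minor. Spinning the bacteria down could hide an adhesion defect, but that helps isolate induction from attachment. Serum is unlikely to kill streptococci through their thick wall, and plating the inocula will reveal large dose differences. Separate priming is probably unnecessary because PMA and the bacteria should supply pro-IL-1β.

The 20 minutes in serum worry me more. Will antibody and complement promote uptake of all three strains equally? Streptococci use surface proteins to fend off opsonization, so the deletion strain may be swallowed in greater numbers during those 30 minutes. Plating the inocula counts only what we offered. If release depends on ingested bacteria, more mutants each inducing less could give the same total as the parent, and we would discard a real inducer. That dependence varies between systems, so it needs testing here.

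I would measure uptake alongside IL-1β, with and without serum, by washing, lysing and plating parallel wells after about an hour of antibiotic killing. Where counts differ, I would titrate the inocula and compare release at matched intracellular loads. A mutant deficit that complementation restores keeps the protein in the programme. If both load and release match, I would report no detectable contribution and drop it.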